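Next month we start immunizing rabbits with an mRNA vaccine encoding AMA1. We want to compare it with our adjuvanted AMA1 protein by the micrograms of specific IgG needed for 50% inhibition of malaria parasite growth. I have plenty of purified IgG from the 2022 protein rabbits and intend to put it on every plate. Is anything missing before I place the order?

You need a fresh protein group. Identically vaccinated rabbit cohorts can differ two- to threefold in potency per microgram of specific IgG, and putting old IgG on every plate leaves that difference intact. The evidence is limited, but such a shift could reverse your conclusion. Randomize one batch among mRNA, the original protein regimen and negative controls, immunize concurrently, and compare only those groups. Use the 2022 IgG for diagnosis: changed readings suggest drift or storage damage, while stable readings that differ from the fresh protein group suggest cohort or lot effects.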